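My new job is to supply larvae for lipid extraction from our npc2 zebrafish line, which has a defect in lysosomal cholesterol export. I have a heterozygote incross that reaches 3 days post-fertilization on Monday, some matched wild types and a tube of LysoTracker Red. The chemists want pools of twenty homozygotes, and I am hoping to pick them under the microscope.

Once a pool is homogenized, I cannot take a sibling back out, so purity comes first. My nearest guide is the npc1 null at this age. Those mutants look only marginally brighter just after staining, but their olfactory placodes stay fluorescent while their siblings' fade over about two hours in clean water. Grabbing the brightest fish immediately would throw that distinction away.

I will therefore give the clutch and the wild types an hour in 1 µM dye, three rinses and, above all, two hours in dye-free egg water, covered at 28.5°C. When the wild types have dimmed, larvae with lingering placode fluorescence will be my candidates. They should make up about a quarter.

The npc1 evidence is modest, and I cannot assume it carries over to npc2. Monday will be a pilot, with individual larvae also scored at one and three hours and then genotyped, dim ones included. I will choose the wait that admits the fewest siblings while still finding enough mutants. Until one works, I will pool nothing.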